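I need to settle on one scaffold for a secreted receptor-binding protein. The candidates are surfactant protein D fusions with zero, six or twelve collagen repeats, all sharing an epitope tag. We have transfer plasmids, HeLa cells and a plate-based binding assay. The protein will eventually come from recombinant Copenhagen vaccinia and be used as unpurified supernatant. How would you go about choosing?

Your candidates exist as plasmids, so the tempting test is to transfect them into infected cells, although the finished product will be expressed from a genome. Whenever a quick test changes how something is made, it can misjudge how much you will get, and in a crude preparation quantity counts as much as potency.

With this scaffold, the error can favour collagen. Twelve-repeat fusions can win the transfection screen, yet express so poorly from recombinants that a collagen-free fusion with a linker overtakes them. The cause is unknown, and whether it extends to your partner or to six repeats needs checking. Taking the top two could leave you with two designs that fail together.

Use transfection to shortlist, then. Try each length with and without a flexible linker between the coiled coil and binding domain, keeping the N-terminal peptide and coiled coil so that the collagen-free forms still oligomerise. Build two or three structurally different recombinants at once, including the leader and the best collagen-free design, even if it ranks lower. Compare verified, titred stocks in HeLa cells at one multiplicity and harvest time, titrate the supernatants, and select on repeatable binding activity per volume from those infections.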